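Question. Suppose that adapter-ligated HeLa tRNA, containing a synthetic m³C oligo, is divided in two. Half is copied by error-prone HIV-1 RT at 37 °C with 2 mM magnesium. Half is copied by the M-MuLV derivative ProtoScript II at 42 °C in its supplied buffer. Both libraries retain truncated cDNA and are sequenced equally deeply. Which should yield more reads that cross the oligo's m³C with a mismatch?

Model answer. The description invites us to predict a response to one unusual substrate from an average over usual ones. Such averages need not carry over, because an enzyme that often miscopies normal bases may still halt at an altered one.

Reasoning from fidelity would favour HIV-1 RT and write off ProtoScript II as a staller, discarding the more informative library. The actual order has to be known from experiment, and its cause is unknown. Under these conditions, ProtoScript II stops less at m³C and mutates slightly more. Its mutation rate even edges out that of RT-1306, evolved for m¹A.

Expect ProtoScript II to lead, mainly with C-to-T changes, although a different flanking sequence could alter the order. Run it with 1 mM dNTPs and 10 mM DTT for an hour at 42 °C, adding 16 hours at 35 °C for the tRNA. Confirm by dividing mutated read-through reads by all reads reaching the site, including stops.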